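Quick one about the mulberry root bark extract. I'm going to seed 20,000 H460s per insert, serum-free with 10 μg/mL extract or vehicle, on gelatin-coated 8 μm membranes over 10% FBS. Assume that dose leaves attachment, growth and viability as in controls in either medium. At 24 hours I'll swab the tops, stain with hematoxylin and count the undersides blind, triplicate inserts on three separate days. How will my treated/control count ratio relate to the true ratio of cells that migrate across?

Let's write the underside count as the number of cells that cross, multiplied by the fraction that stay attached, any growth after crossing, and the fraction we successfully stain and count. Anything equal in both arms cancels in our ratio.

Some cells could cross and then drop into the lower well or wash off. To distort the ratio, that loss would have to differ with treatment. We have assumed that attachment and viability match in either medium, and H460s are adherent cells on a coated membrane, so there is little reason for such a difference. Likewise, cells can divide in the serum below during 24 hours, inflating the absolute count, but growth is the same in both arms. If treated cells arrive later, they get slightly less time in serum, which could exaggerate inhibition a little. With roughly one doubling at most available, and arrivals spread across the day, that should be a minor effect.

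We could also undercount a crowded underside, pushing the ratio towards one. However, 20,000 cells on a typical 0.3 square centimetre insert, with only a fraction crossing, should leave countable nuclei. Thorough swabbing and focusing on the lower face deal with cells left on top.

So our treated/control count ratio should closely approximate the true ratio of cells that migrate across, with no substantial systematic bias. A ratio of 0.5 would mean that about half as many treated cells crossed in 24 hours under these conditions.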